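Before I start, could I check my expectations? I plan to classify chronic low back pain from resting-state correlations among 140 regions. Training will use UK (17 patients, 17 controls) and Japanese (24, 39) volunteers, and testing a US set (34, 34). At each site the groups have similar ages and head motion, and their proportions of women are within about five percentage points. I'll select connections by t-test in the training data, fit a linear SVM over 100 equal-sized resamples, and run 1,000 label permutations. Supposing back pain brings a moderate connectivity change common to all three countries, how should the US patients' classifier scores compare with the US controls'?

Let's first ask whether we could learn site instead of pain. Patients make up 50% of the UK sample and 38% of the Japanese sample, so site carries a little information about diagnosis. That association is weak, and balancing the resamples within each site would reduce it further. A US scanner offset would also move both groups together, which could spoil our decision threshold while largely preserving their order. Age, motion and sex are matched too closely to be likely drivers.

Next, we are choosing among 9,730 connections using 97 people, so some selections will be noise. That weakens the classifier, but a moderate shared change should still contribute real features. Because selection uses only training data, the chance features have no reason to favour either US group. We should repeat the selection inside any permutation of training labels.

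We should therefore expect US patients to score higher on average, meaning more patient-like, than US controls, with considerable overlap. An area under the ROC curve of 0.6 to 0.7 is a rough guess, depending on how widespread the change is. With 34 per group, the lower end might miss significance, but the expected direction stands.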